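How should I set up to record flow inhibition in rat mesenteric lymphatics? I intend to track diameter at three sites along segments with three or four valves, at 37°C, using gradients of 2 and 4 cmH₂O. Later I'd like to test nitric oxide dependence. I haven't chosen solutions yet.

Best answer: You are relying on a standard dose to suit your particular preparation. If it falls below threshold, a responsive system looks inert. Similarly, a viral switch diluted for labelling hippocampal neurons can leave infected cerebellar neurons dark, probably because they need more copies.

Your dose is the gradient. Across a long, resistive segment it probably produces too little shear, so you would miss a real capacity.

With plain albumin saline, segments like yours rarely respond, while most with two valves do. To keep your length, include 1 mM L-arginine in the luminal albumin saline. Most should then show inhibition, which you should describe as enhanced. Arginine often overrides 100 µM L-NAME, so do that blockade in separate two-valve vessels without it, comparing flow responses before and after.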